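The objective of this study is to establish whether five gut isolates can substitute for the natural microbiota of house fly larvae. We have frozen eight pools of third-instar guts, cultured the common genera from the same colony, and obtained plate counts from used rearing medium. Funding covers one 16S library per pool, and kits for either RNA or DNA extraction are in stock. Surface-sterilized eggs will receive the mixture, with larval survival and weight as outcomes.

**Template.** All eight V3–V4 libraries will come from bead-beaten total DNA. RNA is attractive for reducing the signal from dead cells, but ribosome-rich taxa contribute more reads per cell. Copying those proportions could oversupply one strain, possibly not even the most numerous one, and leave larvae worse off than if they had stayed sterile.

**Formulation.** A strain's fraction will be its genus's mean relative abundance divided by the five genera's summed means. If the largest fraction greatly exceeds its range across pools, we will broaden membership. Separately grown strains will be adjusted to the same viable density in nutrient-free buffer and blended in these fractions. The medium counts will set the dose.

**Comparisons.** With the dish as the unit, we will compare both outcomes against natural-community and germ-free groups. Survival below the germ-free group will be read as harm. Normal hatching will not count as success.

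**Verification.** Support for DNA recipes is narrow and reports conflict, so adoption depends on these comparisons. We will also culture survivors' guts. Poor performance will prompt a smaller dominant share before any strain is replaced.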